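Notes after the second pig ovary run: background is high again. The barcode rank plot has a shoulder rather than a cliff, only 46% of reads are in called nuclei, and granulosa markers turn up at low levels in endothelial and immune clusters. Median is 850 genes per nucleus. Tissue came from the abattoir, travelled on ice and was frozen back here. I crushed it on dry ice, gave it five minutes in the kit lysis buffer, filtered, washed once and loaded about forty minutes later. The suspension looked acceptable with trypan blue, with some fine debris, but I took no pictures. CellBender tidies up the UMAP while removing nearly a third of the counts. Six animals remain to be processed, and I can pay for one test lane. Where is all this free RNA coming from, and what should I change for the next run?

Most of it is probably cytoplasmic RNA from granulosa cells, released by freezing and lysis and carried through the single wash. I'd change these, in order:

1. Clean up harder. Wash two or three times in 2 to 5 ml of PBS with 1% BSA and 0.2 U/µl RNase inhibitor, spinning at 500 g for five minutes at 4°C. If debris persists, use an iodixanol cushion or sort DAPI-positive singlets.

2. Limit leakage. Compare two and five minutes of lysis, and load within about 15 minutes of the final wash.

3. Check the tissue. Transport may have damaged it, so measure RIN on an offcut from each animal, ideally getting 7 or above. For future collections, freeze small pieces at the abattoir.

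Before paying for the lane, compare preps from one piece of tissue. Photograph them with DAPI at 40x and run qPCR for a granulosa transcript in the final supernatants. Mostly spliced reads in your existing empty droplets would also support cytoplasmic carryover.

Use the lane for the cleanest prep with intact nuclei, ideally from an animal already sequenced. I'd proceed with a clearer cliff, roughly 65 to 70% of reads in nuclei and no loss of genes at matched depth. Otherwise, sort the remaining six. Keep using CellBender, but treat granulosa genes in other clusters cautiously.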